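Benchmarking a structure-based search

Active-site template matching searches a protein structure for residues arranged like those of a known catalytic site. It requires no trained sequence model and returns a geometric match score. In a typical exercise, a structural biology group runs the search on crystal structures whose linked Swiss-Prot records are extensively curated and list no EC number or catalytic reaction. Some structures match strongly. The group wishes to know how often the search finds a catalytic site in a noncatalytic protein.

Counting every match as spurious assumes that the comparison structures are all nonenzymes. Neither a solved structure nor extensive curation guarantees this, because catalysis may be documented elsewhere in the record. Hidden enzymes tend to raise the apparent error of any method that detects them, and match strength alone cannot identify them.

Retrieve the latest names, families, Gene Ontology terms, reactions and cautions for every structure, matched or not. Keeping scores hidden, check first for inhibitors, pseudoenzymes and noncatalytic subunits. Classify proteins as enzymes when catalysis is explicitly annotated, likely enzymes when names or families suggest it, nonenzymes when a noncatalytic role is recognized without catalytic evidence, and otherwise uncertain.

Give each class's count, mean score and match frequency. An excess of matches in the enzyme classes suggests faulty labels, while matches among nonenzymes probably reflect faulty detection. Describe the overall figure as matches among proteins lacking enzyme annotation, and add the nonenzyme rate both alone and pooled with uncertain cases. Homology-based annotations may share the search's errors, so disputed cases need assays.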